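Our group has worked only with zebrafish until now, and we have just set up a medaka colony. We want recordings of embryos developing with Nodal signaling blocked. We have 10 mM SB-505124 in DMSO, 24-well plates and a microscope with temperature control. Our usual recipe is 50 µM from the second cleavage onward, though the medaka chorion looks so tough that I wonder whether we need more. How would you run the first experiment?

The biggest change is to hold the drug back until the blastula stage. Early dosing seems to guarantee a complete block, but medaka given this inhibitor before then have been reported to disintegrate, for unknown reasons. You also need much less drug, despite the chorion. About one seventh of your usual concentration is enough.

1. Tease the eggs apart with forceps and keep their chorions on.
2. Incubate them at 28 °C in inhibitor-free medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Divide siblings between treatment and control wells.
3. Look for stages 10–11 around 6–8 hours after fertilization. Trust morphology over the clock, and remove any embryos that lag behind. Do not let the batch reach gastrulation, because Nodal will have acted by then.
4. Dose the blastulae at 7.5 µM. The stock volume is final volume × final concentration ÷ stock concentration, so 10 mL of treatment medium takes 7.5 µL of your stock. Give controls the same amount of DMSO, and do not wash the drug out.
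5. Record a frame every 5 minutes at 28 °C, from roughly 8 to 45 hours after fertilization.
6. Score from late segmentation, since the yolk, oil droplets and filaments obscure earlier changes. You should see whole embryos with lost somites, a severely malformed central nervous system and often cyclopia. Tally any that break up separately.

If only the treated embryos break up, review their stage at dosing before anything else. If they stay whole but look nearly normal, keep the blastula start and adjust the concentration.

This recipe rests on one strain in one laboratory and may not be optimal for your colony. You can check it by trying a few starting stages at a few doses each, then adopting the stage that preserves survival and the lowest dose that reliably gives defects.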